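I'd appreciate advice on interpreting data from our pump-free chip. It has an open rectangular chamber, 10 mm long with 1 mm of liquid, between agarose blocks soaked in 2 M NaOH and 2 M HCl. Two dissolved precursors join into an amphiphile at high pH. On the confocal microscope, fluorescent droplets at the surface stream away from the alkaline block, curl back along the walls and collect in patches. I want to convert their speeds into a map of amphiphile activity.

A direct conversion could assign amphiphile activity to motion that would happen without any amphiphile. Removing the pumps has not removed the concentrated solutions, which leach from the gels and can set up circulation. Estimate the buoyant speed as Δρgh³/(48μL), using density contrast Δρ, gravity g, depth h, viscosity μ and length L. Just 10 kg/m³ gives about 0.2 mm/s in your chamber. Flow direction will not settle the matter, because both solutions are denser than the bath and may form more than one cell.

Prepare two more chips, each lacking a different precursor, with identical blocks, depth and imaging times. Average the velocity field over about two minutes, and score patch formation independently. Streaming that persists in both chips does not need the amphiphile, although a speed change may reveal a contribution. Patches found only in the complete mixture do depend on it, and may be your better readout.

Exchange the blocks to confirm that the pattern follows the solutions. Before naming buoyancy as the cause, see whether density matching with a minimally surface-active additive weakens the streaming, since heat and salt gradients are also candidates.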